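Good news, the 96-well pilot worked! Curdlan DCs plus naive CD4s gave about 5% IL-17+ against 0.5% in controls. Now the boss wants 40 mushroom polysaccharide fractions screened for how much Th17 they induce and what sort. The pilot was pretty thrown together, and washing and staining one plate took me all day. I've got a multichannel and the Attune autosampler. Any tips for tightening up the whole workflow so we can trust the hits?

Screen supernatants by IL-17A ELISA first and save flow for the hits. Run two doses, say 10 and 100 µg/ml, in duplicate across three donors. Put four curdlan and four vehicle wells on every plate, randomise positions and fill the edges with PBS. Freeze spare supernatant for IFN-γ, GM-CSF and IL-10, and check viability so toxicity doesn't hide activity.

Fix the DC priming time, say 48 hours before adding T cells. Curdlan-treated DCs take many hours to activate TGF-β, so short priming favours IL-17/IFN-γ double producers, and your fractions may behave similarly.

Define hits beforehand, for example three standard deviations above vehicle in at least two donors. Check them for endotoxin with a recombinant factor C assay, because glucans trigger standard LAL tests.

To learn what sort of Th17 you have, repeat the hits and stain for all four cytokines. V-bottom plates, master mixes and spin-and-flick washes save hours, and you can fix one day, then stain and run the autosampler the next.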